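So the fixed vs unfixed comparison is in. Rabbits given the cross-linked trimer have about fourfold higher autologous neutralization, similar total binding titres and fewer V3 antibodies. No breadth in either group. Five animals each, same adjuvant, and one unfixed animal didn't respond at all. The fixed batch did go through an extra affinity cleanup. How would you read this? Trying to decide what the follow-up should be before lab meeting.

I'd read it as promising evidence that the fixed preparation redirects the response, but you can't yet credit the cross-linking. Similar binding titres with less V3 and better neutralization fit a more stably closed trimer. They also fit the extra cleanup having removed open, V3-exposing material. The lack of breadth is expected from a single trimer.

The fourfold difference is also fragile, since autologous titres often vary more than that between rabbits, and one nonresponder can drive it. For lab meeting, plot every animal and show geometric means with and without that rabbit, keeping it in the main analysis. If it lacks binding antibodies too, check its dosing records and sample identity. If it binds but doesn't neutralize, that is ordinary variation.

I'd propose this order:

1. Compare retained batches, plus some unfixed trimer put through the same cleanup, by SEC, negative-stain EM and binding to quaternary and V3 antibodies, such as PGT145 and 19b for HIV Env. If cleanup alone closes the antigenic gap, purity becomes the stronger explanation.

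2. Incubate those preparations in your adjuvant at 37°C and repeat the binding over a week, with native gels, since trimer can disappear without V3 binding rising. Sample within the first day if you used carbomer-lecithin, which can abolish binding to even thermostable unfixed Env within three days. Loss in saponin tends to be slower. Better survival of the fixed trimer would support a stability benefit, though it wouldn't prove one in the animal.

3. Use the sera you have. Repeat neutralization blinded with an irrelevant virus control, then map it with glycan-hole mutants or polyclonal EM to see whether fixation changed the target or strengthened the same response.

4. Make the main follow-up a comparison of fixed and unfixed trimer from one lot, with identical cleanup, dose and schedule. Eight to ten rabbits per group is a reasonable starting point, but check power against your observed spread. If you can afford it, add an unfixed group without cleanup to measure that contribution directly.

If breadth is the real goal, I'd stop after the bench work and spend the animals on heterologous boosting or glycan-hole filling, because fixation alone is unlikely to deliver it.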